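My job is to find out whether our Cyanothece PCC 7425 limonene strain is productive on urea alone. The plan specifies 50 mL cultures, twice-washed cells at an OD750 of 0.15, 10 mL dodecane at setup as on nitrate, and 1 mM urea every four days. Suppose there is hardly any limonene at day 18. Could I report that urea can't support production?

That would be a sweeping negative resting on a component cleared in just one medium. Some responses appear only when two influences meet. Certain gut T cells make almost no interferon-γ under standard stimulation, yet produce it when first primed with the signal IL-23.

My pair is solvent and urea, though how they interact is unknown. Dodecane scarcely affects this strain on nitrate, but it holds back thin urea cultures, and that costs more limonene than trapping from the start preserves. I'd be understating what urea can support.

A new medium means a new tolerance test, then. I'll run triplicates with immediate, delayed and no overlay, plus nitrate controls at 2 mM per feed, and divide growth by the overlay-free values. For the delayed flasks, which should give the fairer yield per litre, I'll add the 10 mL at 72 hours.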